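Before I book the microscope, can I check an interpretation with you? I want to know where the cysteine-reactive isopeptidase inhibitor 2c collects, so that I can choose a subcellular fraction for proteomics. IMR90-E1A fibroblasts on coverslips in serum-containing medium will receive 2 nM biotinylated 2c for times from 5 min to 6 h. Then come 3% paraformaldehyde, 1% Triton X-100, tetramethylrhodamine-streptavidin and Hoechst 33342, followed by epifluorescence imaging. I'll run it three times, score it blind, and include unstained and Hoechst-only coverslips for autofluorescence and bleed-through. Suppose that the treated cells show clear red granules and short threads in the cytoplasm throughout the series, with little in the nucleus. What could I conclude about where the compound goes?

Let's start with the cell before we add anything. Its mitochondria already contain carboxylases carrying covalently attached biotin. Paraformaldehyde fixes them in place, Triton opens the membranes, and streptavidin binds them. We would expect cytoplasmic granules and short threads with a dark nucleus, even without probe.

Now we add 2 nM compound. Serum albumin offers thiols in roughly thousandfold or greater excess, and whatever enters the cell meets millimolar glutathione. At five minutes, little is likely to have labelled protein. Over six hours adducts may accumulate, but the carboxylases remain throughout. A pattern already clear at the first time point fits endogenous biotin much better than gradual uptake.

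Would our controls reveal this? Neither receives streptavidin, so both would stay dark in the red channel and falsely reassure us.

We could therefore conclude nothing yet about where 2c goes. The structures are most likely mitochondria stained through their own biotin, and should not guide fractionation. Let's first stain vehicle-treated cells with streptavidin at identical settings, expecting the same picture. Then we can titrate an alkyne-tagged 2c, detected by clicking on a fluorophore, against a no-probe control. Ordinary avidin blocking after fixation would also mask the biotinylated probe.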